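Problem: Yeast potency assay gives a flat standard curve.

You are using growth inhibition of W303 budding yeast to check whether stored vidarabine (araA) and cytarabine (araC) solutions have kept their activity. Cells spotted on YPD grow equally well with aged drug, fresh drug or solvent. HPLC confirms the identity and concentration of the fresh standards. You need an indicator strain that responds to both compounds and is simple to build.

Even the fresh standards do nothing, and the strain carries no foreign nucleoside kinase. Both drugs must be phosphorylated before they can disturb DNA synthesis, and yeast adds the first phosphate poorly. Its own adenosine kinase gives no useful sensitivity.

A flat curve can look like failed entry, but native uptake is adequate on the medium below. Installing the transporter hENT1 with deoxycytidine kinase would spend a gene on transport and leave araA to an enzyme that handles it relatively poorly.

1. Supply two human kinases: adenosine kinase (ADK) for araA and deoxycytidine kinase (DCK) for araC. This is the main repair. Integrate one construct at LEU2, with ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator.
2. Replace YPD with defined medium lacking thiamine, adenine, uracil and leucine. Repair ade2 and ura3 separately so that the cells can grow. Omitting thiamine may derepress native transporters, although that mechanism is inferred.
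3. Put the same construct into a Pol δ proofreading mutant, which serves as your positive control and likely indicator.
4. Titrate each fresh drug from around 10–20 μM on that mutant, the engineered parent and a kinase-free strain. Spot threefold dilutions and follow them for five days. Adjust until the mutant is inhibited and the parent is spared, since the starting range applies to strains that also have hENT1 and thymidine kinase.
5. Blot for both kinases to exclude unequal expression. Check specificity with gemcitabine, which should inhibit the engineered mutant and parent about equally.
6. Compare stored and fresh solutions within the responsive range.

If the response stays weak despite confirmed expression, add hENT1. The kinase pair is known to suffice in W303, but do not assume that this extends to rich medium or other analogues. Validate the potency readout with known dilutions of fresh drug.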